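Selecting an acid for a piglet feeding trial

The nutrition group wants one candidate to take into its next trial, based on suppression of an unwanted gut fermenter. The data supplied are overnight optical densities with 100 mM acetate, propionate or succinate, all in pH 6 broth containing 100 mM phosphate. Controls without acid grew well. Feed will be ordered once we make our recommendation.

1. Before recommending anything, repeat each acid and the control with 0, 10, 50 and 100 mM phosphate at matched starting pH. Buffer that permits normal growth can still magnify or reverse an acid's effect.
2. Divide blank-corrected densities by the control sharing their phosphate concentration. Changing ratios suggest that a candidate's potency depends on the buffer.
3. Record final pH, because drift can also change those ratios.
4. Favor an acid that works across the weakest levels holding pH, since inhibition requiring strong phosphate may not carry over to animals.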